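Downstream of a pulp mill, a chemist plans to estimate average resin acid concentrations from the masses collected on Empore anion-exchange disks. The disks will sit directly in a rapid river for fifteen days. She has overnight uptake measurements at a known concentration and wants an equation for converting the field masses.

Fifteen days uncovered exceeds the week or so after which disks can weaken and become hard to process. That lifetime is uncertain, so test spares.

An intact disk gains and loses solute according to dM/dt = RsC − kM, where Rs is the sampling rate and k the release constant. At steady concentration, M = (RsC/k)(1 − exp(−kt)), giving C ≈ M/(Rs × t) early on.

Deterioration undermines that premise. Limit bare disks to one-to-four-day screening, and otherwise calibrate behind 0.2 µm polyethersulfone. Retrieve by the measured half-time, ln(2)/k, which for some acids is only six days even when covered.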